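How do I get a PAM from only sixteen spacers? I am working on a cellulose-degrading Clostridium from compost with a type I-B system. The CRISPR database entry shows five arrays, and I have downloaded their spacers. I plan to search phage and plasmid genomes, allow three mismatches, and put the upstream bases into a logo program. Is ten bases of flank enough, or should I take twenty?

Ten is enough, provided the spacers are cut correctly, so check that first. Short arrays sometimes get annotated with a piece of repeat on every spacer. Eight such bases would add about six mismatches, double your allowance. On the 5′ end, they would also swallow the PAM, and twenty bases of flank would miss it too.

Fetch the arrays in their genomic context, group them by repeat, and orient them using transcripts or a characterized relative. Line up distinct spacers from each end and tally the top base per column. If several terminal columns barely vary, move that whole block into the adjoining repeats, outermost copy included. Don't trim for just one base. Make sure internal repeats agree, and look between neighboring arrays for missed spacers.

Then search with arrays excluded, count mismatches over entire spacers, and plot both deduplicated flanks from the spacer-matching strand. You want several spacers supporting a motif right at the 5′ edge. Lopsided mismatches suggest bad boundaries, and a 3′ motif suggests flipped arrays. Only an interference assay will settle the PAM.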